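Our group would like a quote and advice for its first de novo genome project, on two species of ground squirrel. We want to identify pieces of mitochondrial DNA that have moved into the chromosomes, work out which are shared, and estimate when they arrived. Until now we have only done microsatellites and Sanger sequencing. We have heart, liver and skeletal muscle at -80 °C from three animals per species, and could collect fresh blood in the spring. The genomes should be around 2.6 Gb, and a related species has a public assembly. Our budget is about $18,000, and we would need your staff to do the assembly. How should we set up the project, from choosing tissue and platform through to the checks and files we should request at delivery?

I'd assemble one animal per species from PacBio HiFi reads at 30x (about 80 Gb, usually one Revio cell each) using hifiasm, and sequence the other four with Illumina at 15-20x to see which insertions vary within species. Skip Hi-C unless you need chromosomes. Ultra-long Nanopore is a useful addition if very long insertions remain unresolved.

For planning, allow $6,000-8,000 for extraction and HiFi, $2,000 for Illumina and $4,000-5,000 for assembly, leaving a reserve. A formal quote should confirm these figures and whether insertion analysis is included.

Start with a trial extraction from liver, shipped on dry ice, aiming for 5-10 micrograms mostly above 40 kb. If it is degraded, collect spring blood in EDTA, which also contains less mitochondrial DNA. Choose males if you want the Y.

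Specify no short-read polishing and no automatic removal of contigs with mitochondrial matches, since these can overwrite or discard your insertions (NUMTs). Identify shared NUMTs by matching their flanks, then date them from the species tree and sequence divergence, with the public relative as an outgroup if its position allows. Before dating, compare each shared NUMT's identity to the same mitogenome across all three assemblies. A copy several points above the others may have been overwritten with mitochondrial sequence and would date too young. Check such copies, and those found in only one assembly, against long reads anchored in the flanks.

At delivery, request raw reads, primary and haplotype assemblies, graphs, mitogenomes, read alignments, repeat annotations and software settings. Look for contig N50 above 20 Mb, BUSCO completeness around 95% or better, QV above 50 and reads spanning NUMT junctions.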